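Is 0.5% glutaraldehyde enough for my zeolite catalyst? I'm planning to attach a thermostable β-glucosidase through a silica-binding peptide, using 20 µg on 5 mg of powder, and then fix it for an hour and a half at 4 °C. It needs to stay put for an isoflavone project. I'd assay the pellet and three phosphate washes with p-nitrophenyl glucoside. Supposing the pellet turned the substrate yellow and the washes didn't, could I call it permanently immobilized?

No. You'd get those colors with no glutaraldehyde at all, because pH 6 phosphate doesn't pull the peptide off zeolite. With your recipe, expect about half the enzyme to wash out, still active, as soon as you add betaine to release the peptide. Whether that fraction also leaches during hot reactions isn't established, but it isn't permanently attached.

Use 10%, which brings elution below detection. Wash your loaded powder in 50 mM phosphate at pH 6, then add 40 µL of 25% stock and 60 µL of that buffer. Rotate for the same time at 4 °C and finish with three half-milliliter washes. Don't worry when it turns lumpy.

For a meaningful test, take some fixed powder and some that never saw crosslinker. Give each 100 µL of 1 M betaine (pH 6) for five minutes on the bench, collect the liquid, and do that twice more. Run your color assay on all the liquids and pellets. If the unfixed sample's liquid goes yellow, while the fixed sample gives color only from its pellet, go ahead with the isoflavones.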